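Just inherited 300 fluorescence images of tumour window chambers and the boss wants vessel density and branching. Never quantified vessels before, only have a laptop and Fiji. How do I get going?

Fiji on a laptop is plenty. Work out a recipe on about ten images spanning good, poor, sparse and dense, then batch the rest. I'm assuming single 2D images with bright vessels; for stacks, start with maximum projections of equal depth.

Check the pixel size under Image > Properties, and draw and save a tumour outline for each image. Run Subtract Background with a radius larger than your widest vessel (try 50 pixels), apply a Gaussian blur of 1 to 2 pixels, and threshold with Otsu or Li. Remove specks with Analyze Particles, then measure area fraction within the outline.

Next, run Skeletonize and Analyze Skeleton for branch lengths and junctions. Report vessel area percentage, length per mm² and junctions per mm².

Overlay the skeletons on the originals and zoom in on the widest vessels first, because holes and ragged edges there create false junctions. Smooth the mask and fill only small holes, then compare with hand counts in a few regions. If leaked dye defeats thresholding, train Fiji's Labkit plugin with a few brush strokes. AngioTool is a free alternative for fairly uniform vessels. If you try a model pretrained on retina or chick membrane, make the same checks, since it can trace one thick vessel as a mesh and greatly inflate branching while length looks right.

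Capture the steps with Plugins > Macros > Record and run them through Process > Batch > Macro, saving every mask. Before starting, find out which mouse, day and magnification each image belongs to, because your sample size is the number of mice.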